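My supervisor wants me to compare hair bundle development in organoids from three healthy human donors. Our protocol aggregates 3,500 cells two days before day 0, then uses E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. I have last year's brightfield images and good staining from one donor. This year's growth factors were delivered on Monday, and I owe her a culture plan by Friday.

There will be no bundles to compare unless induction works, and Monday's BMP-4 is probably a different lot. That concerns me more than the extra donors. Healthy lines generally share a dose within one lot, whereas another preparation can reportedly push it from 1.25 to 20 ng/mL. The evidence for that range is thin, but trying only half and double our old dose could waste months.

I'll give the familiar line 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. I need brightfield images of about ten aggregates per dose on day 3 itself, as around half of lines become too dense afterward. I'll measure the outer epithelium at three points, then calculate a mean for each aggregate and each dose. Area and circularity behave too differently between lines to help.

The decision is to take the dose nearest 36 µm. With an SD of about 6 µm, I can work within 30 to 42, though those aren't validated limits. BMP-4 thins the layer, so 25 µm would send me down in dose and 50 µm would send me up. Then I'll confirm that dose and its neighbors in the other two donors.

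Since results vary between labs, I'll test my choice around day 21 by staining vesicles for CDH1, TFAP2A, SOX10, SOX2 and SIX1. MYO7A staining for hair cells starts around day 65. Late vesicles with TTR and no SOX10 are ependymal, so I can't score by shape. I should also grow plenty, because otic cells may make up only a twentieth to a tenth of a good culture.

Our format matches the one the target applies to. If we alter it or add patient lines, I'll take several doses to day 21 and use the winner's day 3 thickness. The concentrated stock goes into single-use tubes at −80°C, to be replaced in six months. Friday's plan will list the lot and thickness target, with the dose to follow.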